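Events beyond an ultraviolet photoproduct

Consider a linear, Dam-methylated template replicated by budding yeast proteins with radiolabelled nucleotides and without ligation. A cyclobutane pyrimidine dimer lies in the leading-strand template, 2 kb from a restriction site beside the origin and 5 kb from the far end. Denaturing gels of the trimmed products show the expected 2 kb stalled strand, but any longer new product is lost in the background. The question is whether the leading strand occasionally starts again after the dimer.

The usual approach is to cut just beyond the dimer and count resistant molecules as gapped restart products. This overestimates restart, since lagging-strand daughters can escape a cut 20 nucleotides away. Showing that survivors are duplex farther along does not rescue the argument, for lagging-strand daughters share that property.

Instead, exploit the length of re-priming gaps, which can surpass 85 nucleotides. Engineer three different unique sites about 20, 55 and 85 nucleotides beyond the dimer. Electroelute the trimmed 7 kb duplex and treat aliquots with DpnI plus the first enzyme, the first two, or all three. Run a native gel followed by a denaturing dimension.

Within the resistant band, genuine restart gives a 2 kb strand and another of 5 kb minus the gap. Fragments of a few hundred nucleotides betray lagging-strand contamination. Use the fewest enzymes that clear these fragments while sparing both long strands, and verify that the pair requires the dimer and an essential firing factor.

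Support for these distances is only qualitative, hence the comparison of digests. Recovery is a lower bound, because gaps ending before the outermost cut are lost.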